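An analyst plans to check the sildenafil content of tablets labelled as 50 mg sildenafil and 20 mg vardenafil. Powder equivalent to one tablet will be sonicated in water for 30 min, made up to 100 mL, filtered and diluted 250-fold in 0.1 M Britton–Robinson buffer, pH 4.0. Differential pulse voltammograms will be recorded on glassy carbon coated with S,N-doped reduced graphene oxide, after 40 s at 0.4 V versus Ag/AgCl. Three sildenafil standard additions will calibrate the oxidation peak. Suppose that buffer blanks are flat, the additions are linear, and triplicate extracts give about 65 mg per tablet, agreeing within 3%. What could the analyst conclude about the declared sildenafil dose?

Follow the two drugs through your procedure. Both salts dissolve during sonication, pass the filter and reach the cell intact, at roughly 4.2 µM sildenafil and 1.6 µM vardenafil if the label is right. Salts and sugars come too, but they are heavily diluted and largely electroinactive here, and standard addition corrects for modest surface blocking.

Vardenafil is harder to dismiss. During the 40 seconds at 0.4 V, it adsorbs beside sildenafil through a very similar ring system. As the potential rises, its nearly identical sulfonyl piperazine group should oxidise at almost the same potential, giving one merged peak. Standard addition assigns all that starting current to sildenafil, while the blanks stay flat, the additions linear and the replicates close.

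With equal molar responses, 20 mg of vardenafil would count as about 19 mg of sildenafil. It needs only about three quarters of that response to turn a correct 50 mg into your 65 mg.

You therefore cannot conclude that the tablets are over strength. The result most likely represents both drugs and is compatible with the label, without verifying it. Run vardenafil alone and mixed with sildenafil to confirm the overlap, then determine the dose by HPLC-UV or LC-MS.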